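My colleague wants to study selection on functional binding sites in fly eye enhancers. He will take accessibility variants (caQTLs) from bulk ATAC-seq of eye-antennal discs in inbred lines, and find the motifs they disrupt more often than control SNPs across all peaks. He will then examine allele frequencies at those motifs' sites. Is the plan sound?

His motif list will be incomplete. In this tissue, testing within each cell population's characteristic regions recovers motifs that the all-peak test loses, including those of known eye regulators. He should keep his test and repeat it within region sets from an independent single-cell ATAC atlas. Each set must supply both the caQTLs and the controls, so that locally common motifs do not appear enriched. One correction should cover every motif and set pairing. I recommend proceeding with that addition, carrying the new motifs into the selection analysis as a separate candidate group.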